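A culture membrane is supposed to hold colon cells in an unbroken sheet while they meet bacteria without oxygen. I've been reading that the standard one looks perfectly adequate in air and fails only under the full exposure. A collagen-filmed, large-pore support holds up, for reasons still unproven.

Then there's SEC23A, a protein that helps export cargo towards the cell surface. Depleting it hardly matters in cells making little cargo, but slows the busy ones, probably because its backup is overstretched. Both readings tell me that unequal things can perform equally when little is asked of them.

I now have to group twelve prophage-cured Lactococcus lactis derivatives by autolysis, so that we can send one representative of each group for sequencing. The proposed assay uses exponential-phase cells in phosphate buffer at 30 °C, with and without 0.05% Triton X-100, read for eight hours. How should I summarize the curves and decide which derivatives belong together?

Putting two strains together amounts to claiming that they don't differ. My plain buffer resembles the sheet in air or the lightly loaded cell, and may provoke too little lysis to test that claim. I'd get too few groups and leave interesting derivatives unsequenced.

Neither reading warns about my other condition. Triton can flatten real differences between lactococci, possibly by permeabilizing their membranes, so I need a milder push. Warmth can supply it, though that is known from only one strain family.

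Before any grouping, I'll cross detergent with temperature, using separate plates at 30 and 37 °C and at least three independent cultures per derivative, plus the parent. I'll summarize each curve as percentage lysis at a common time and keep the four conditions separate, with detergent-free 37 °C as a main comparison. Derivatives go together only if they also match there, within culture-to-culture variation, on two different days.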